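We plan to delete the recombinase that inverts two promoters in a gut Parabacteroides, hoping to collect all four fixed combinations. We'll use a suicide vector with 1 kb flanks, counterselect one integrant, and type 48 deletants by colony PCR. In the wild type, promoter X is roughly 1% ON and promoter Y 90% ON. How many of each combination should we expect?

Quite a lot hangs on those percentages, because you are immobilising a population that sits mostly in one state. Halting interconversion does nothing to even out the forms, and descendants of a recent common ancestor can be more uniform than the population itself.

With independent promoters and unrelated clones, you'd average about 43 OFF/ON, five OFF/OFF and less than one with X ON. From a single integrant, all 48 could be identical. You are therefore likely to finish without half of your panel.

Keep one verified deletant and let it switch again for a while, by expressing the recombinase from a replicating plasmid. This can erase the skew in Bacteroides, where a higher enzyme level is a plausible but untested reason. For Parabacteroides it is only a good lead, so compare the plasmid carrier with parent and wild type by orientation PCR. Proceed if both orientations of X and Y are well represented, and otherwise passage longer or change expression.

Then drop the antibiotic, passage several cultures and type the clones that have lost the plasmid. Use the first batch to estimate the rarest frequency, p, and screen about 3/p clones for a 95% chance of recovering it.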